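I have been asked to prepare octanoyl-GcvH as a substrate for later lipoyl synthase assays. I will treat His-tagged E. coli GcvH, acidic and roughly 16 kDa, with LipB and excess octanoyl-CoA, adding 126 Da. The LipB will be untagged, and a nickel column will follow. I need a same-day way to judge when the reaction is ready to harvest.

Enzyme carryover is the first thing anyone would raise, but untagged LipB should wash through the nickel column.

What needs more thought is judging a minute addition on a small, negatively charged protein. These bind SDS poorly, so I can't convert daltons into millimetres of gel. If I did that for GcvH, I would dismiss my quickest test and perhaps harvest blind, with apo protein still present. I might even take a lower band for degradation.

The known behaviour, still unexplained, is that octanoyl-GcvH travels faster than apo-GcvH on 12% SDS-PAGE. A 12% native gel distinguishes them less well. I will therefore stop small samples in SDS loading buffer, 1× final, at the start, at thirty minutes and at two hours. Beside them I will run a mixture of the first and last samples, to check that two bands resolve. I will harvest when the upper band has given way to the lower one, and confirm that product by intact mass.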